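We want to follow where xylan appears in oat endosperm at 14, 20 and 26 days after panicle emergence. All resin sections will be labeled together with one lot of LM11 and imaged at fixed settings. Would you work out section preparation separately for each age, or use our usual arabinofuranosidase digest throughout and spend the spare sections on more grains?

Drift between staining runs is the familiar hazard in a time course, but your single batch disposes of it.

What concerns me is that the surroundings of your binding site may change with age and position. A probe finds only what is left uncovered, so identical handling can give very unequal detection. Biochemists see something similar when a protein fails to bind its lipid on a membrane already coated with blocker, possibly because the coating hides the lipid.

In your sections, the grain supplies its own coating, in the form of side groups and neighboring polymers around the xylan backbone. The most heavily covered walls would appear to acquire xylan late, or never, and more grains would only make that error more convincing.

Work out preparation at each age, and include alkali. By 26 days, arabinofuranosidase gives only partial access: three to four layers beneath the aleurone stay nearly blank, although NaOH makes them label strongly, probably by removing acetyl groups. At every stage, swell adjacent sections with 2 M urea for 30 minutes, wash, and compare buffer, enzyme and NaOH. Start the alkali at 0.1 M for 30–60 minutes, washing to neutrality before labeling. Choose the mildest conditions at which signal stops rising and sections stay attached, and build your time course from the alkali-treated set.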